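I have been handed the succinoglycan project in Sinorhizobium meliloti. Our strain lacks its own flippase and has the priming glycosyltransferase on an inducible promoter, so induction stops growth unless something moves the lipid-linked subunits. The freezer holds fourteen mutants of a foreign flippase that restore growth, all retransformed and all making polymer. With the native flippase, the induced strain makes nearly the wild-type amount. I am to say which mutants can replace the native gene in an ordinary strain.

These hits arose by clearing enough intermediate to survive whatever the inducible promoter supplied. New activities are often weak, so many may barely manage it.

I am tempted to read the small yield gap as the extra work awaiting them. But that gap was measured with an efficient flippase, and tells me nothing reliable about a poor one's margin. If later steps cap output, precursor supply could differ much more. Those explanations are untested, but I should allow for most hits failing.

First I will compare polymer per cell mass, colony size and shape with wild type and the selection strain carrying the native flippase.

The deciding experiment needs the priming enzyme under native control and an inducible native flippase elsewhere. Keeping that copy on to avoid suppressors, I will put all fourteen alleles individually at the native flippase locus, retaining its promoter and ribosome-binding site. Then I will plate dilutions with and without inducer, beside native and unmutated foreign controls, scoring colony size and uninduced-to-induced counts. Anything I recommend must also grow and make polymer after I delete the spare copy.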